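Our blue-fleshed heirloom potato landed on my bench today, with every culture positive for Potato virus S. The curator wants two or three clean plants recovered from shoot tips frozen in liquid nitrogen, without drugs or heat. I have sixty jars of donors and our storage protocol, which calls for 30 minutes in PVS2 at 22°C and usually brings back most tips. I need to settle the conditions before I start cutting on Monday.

Above all, I must stretch the PVS2 step until only about 3–5% of frozen tips make organized shoots. I'll try 135 minutes, bracketed by 120 and 150, because regrowth can collapse abruptly. Our storage timing probably saves infected cells along with the meristem. Cutting it to five minutes or raising it to ninety would likely just give fewer infected plants, and the long soak won't work without freezing. I'll cut several hundred tips. Support for this target is slim, so I'll check each plant by RT-qPCR and again after greenhouse growth.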